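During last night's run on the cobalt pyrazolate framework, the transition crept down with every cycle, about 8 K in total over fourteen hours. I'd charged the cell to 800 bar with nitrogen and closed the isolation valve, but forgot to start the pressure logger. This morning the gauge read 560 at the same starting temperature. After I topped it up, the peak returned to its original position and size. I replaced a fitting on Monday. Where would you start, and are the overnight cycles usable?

Start with Monday's fitting. A slow leak explains both the pressure loss and the drift, and the peak's full recovery suggests the sample is fine.

1. With the cell pressurized, at room temperature and shielded, check the fitting and its weep hole with leak solution. If nothing bubbles, try the isolation valve stem and gauge connection, then suspect the valve seat, which can leak invisibly into a vented supply line.
2. Vent fully before using a wrench. Inspect the sealing faces, check the collar position if it's a cone-and-thread joint, and remake it to the specified torque. Replace anything scored.
3. Recharge to 800 bar, let the temperature settle, and log a hold. Last night's loss averaged 17 bar per hour, so two hours should do. Then run one thermal cycle, since some joints leak only when cold.

The overnight cycles are usable as evidence that the material survives cycling, especially with matching peaks at 800 bar before and after. You can assign approximate pressures by interpolating between the two readings, provided you label them as estimates. The endpoints imply about 33 K/kbar, which is worth comparing with your other isobars. Repeat any cycles needed for the phase boundary or barocaloric entropy changes, and have the run script start the logger if it can.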